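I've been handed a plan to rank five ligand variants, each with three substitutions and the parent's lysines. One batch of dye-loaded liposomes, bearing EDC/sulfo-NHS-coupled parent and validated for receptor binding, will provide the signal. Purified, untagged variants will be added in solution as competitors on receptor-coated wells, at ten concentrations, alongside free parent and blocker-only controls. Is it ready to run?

This is a comparison of relatives with a bulky label in the assay, which makes me ask who carries it. An appendage can get between a molecule and its partner, as probably happens when a large tail tag weakens the A2A adenosine receptor's signalling.

If each variant were coupled to liposomes, matching lysines wouldn't make the comparison fair. Other substitutions can leave a working binder silent, probably through poorer coupling or a hidden binding face, and I would want one defined attachment site.

That requires the variants to be attached, however, and mine stay free. Only the parent meets the coupling reagents, and the same working conjugate goes into every well. Differences between competition curves therefore cannot come from how the variants couple.

I'll run the plan as written and rank the variants by the concentration that halves the specific signal.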